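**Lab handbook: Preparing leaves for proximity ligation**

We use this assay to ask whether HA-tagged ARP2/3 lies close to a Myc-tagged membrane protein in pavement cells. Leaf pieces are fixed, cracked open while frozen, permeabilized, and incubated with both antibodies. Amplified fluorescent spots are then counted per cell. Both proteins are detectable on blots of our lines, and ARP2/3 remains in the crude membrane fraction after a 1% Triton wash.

Crosslink the leaves with MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester) both ahead of and during aldehyde fixation. Otherwise detergent can remove ARP2/3, regardless of its behavior in membrane fractions, and missing spots will be mistaken for lack of proximity.

1. Make 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9. Avoid Tris, glycine and thiols, which consume MBS.
2. Dilute MBS from dry DMSO immediately before use, because it hydrolyzes in water.
3. Incubate leaves in buffer with 400 µM MBS for 20 minutes at room temperature. This secures the complex first.
4. Move them into buffer with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde for one hour to preserve structure while crosslinking continues.
5. Wash, shatter, and give one hour in PBS with 0.1% Triton to admit antibodies. Saponin is no established replacement for MBS.
6. Quench leftover aldehydes with 50 mM glycine before starting the assay.
7. Verify retention by ordinary HA and actin staining, with and without MBS and beside untagged leaves, because the supporting evidence is qualitative and comes from one laboratory.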